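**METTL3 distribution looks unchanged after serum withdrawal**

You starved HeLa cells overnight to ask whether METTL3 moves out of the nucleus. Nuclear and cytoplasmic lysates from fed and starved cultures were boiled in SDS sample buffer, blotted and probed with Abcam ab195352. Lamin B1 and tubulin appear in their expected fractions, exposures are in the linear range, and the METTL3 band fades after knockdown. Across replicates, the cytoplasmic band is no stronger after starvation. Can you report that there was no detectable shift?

Most people would compare the cytoplasmic share of band intensity between conditions, and that is right here. The concern with ab195352 arises in immunofluorescence, where it largely misses cytoplasmic METTL3 despite passing knockdown validation, and Proteintech 15073-1-AP is needed instead. Your measurements come from denaturing blots, on which ab195352 detects both pools. Keep the antibody. Scale each band to the same number of cells, divide the cytoplasmic value by the sum of both fractions, and compare replicates. If that share is unchanged, report no detectable redistribution.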